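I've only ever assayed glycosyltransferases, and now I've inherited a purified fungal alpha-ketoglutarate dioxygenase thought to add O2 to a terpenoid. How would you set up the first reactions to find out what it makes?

I'd run small, aerated reactions and follow them by LC-MS. The main differences from glycosyltransferases are that oxygen is a substrate, Fe(II) oxidizes quickly, and the cofactors can damage your product. Start without added iron, since free Fe(II) can rearrange an endoperoxide into an isomer of identical mass, and the enzyme may already carry enough.

1. Desalt the enzyme into 50 mM HEPES, pH 7.5, with 100 mM NaCl, to remove imidazole, EDTA and DTT.
2. Make fresh ascorbate and neutralized alpha-ketoglutarate stocks. Dissolve ferrous ammonium sulfate in about 1 mM HCl that day, since it oxidizes in neutral buffer.
3. Set up 100 µL reactions with 5 to 10 µM enzyme, 100 to 200 µM terpenoid, 1 mM alpha-ketoglutarate and 1 mM ascorbate, plus a parallel set with 100 µM iron. Keep DMSO around 2%, and start with alpha-ketoglutarate.
4. Include boiled enzyme, no substrate and no alpha-ketoglutarate controls. Also try omitting ascorbate, which can change the products. Activity without added iron usually just means some copurified.
5. Shake at 25 to 30 °C with plenty of headspace, stopping separate tubes at 5, 15, 60 and 180 minutes.
6. Quench with 2 mM EDTA and an equal volume of cold methanol, spin, and promptly inject 2 to 5 µL onto C18. Avoid heat or acid.
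7. Look for +31.990 (two oxygens), +15.995 (one oxygen) and a loss of 2.016 (desaturation), including sodium adducts and water losses.

A gain of two oxygens could be an endoperoxide, a hydroperoxide or two hydroxylations. If adding iron replaces one peak with another of equal mass, suspect an artifact. If the products match, supplementing is fine. Trust the earliest product most and co-inject with a standard or fungal extract if available. You'll need roughly 1 mg for NMR, best made in a shallow layer in a flask.

If only the iron set works, titrate iron up to about one equivalent per enzyme and compare products. If nothing happens, try 20 µM enzyme, pH 6.5 to 8, and 0.1 mg/mL catalase. If it stays silent, feed the substrate to yeast or Aspergillus expressing the gene, and consider whether a neighboring pathway intermediate is the real substrate.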